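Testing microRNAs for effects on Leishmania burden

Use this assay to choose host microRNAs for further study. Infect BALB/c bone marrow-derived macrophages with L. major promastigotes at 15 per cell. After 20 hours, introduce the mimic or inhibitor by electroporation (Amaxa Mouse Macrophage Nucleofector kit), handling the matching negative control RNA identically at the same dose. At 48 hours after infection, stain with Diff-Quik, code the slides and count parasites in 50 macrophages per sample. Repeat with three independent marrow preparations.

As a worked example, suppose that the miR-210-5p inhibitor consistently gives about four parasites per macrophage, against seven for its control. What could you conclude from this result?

The parasites counted at the end begin as promastigotes added at 15 per cell. Some stay outside, some are engulfed and killed, and the rest begin turning into amastigotes. Most uptake occurs before the RNA is introduced at 20 hours, so both arms start with the same burden, and a difference in initial entry cannot explain the result.

The internal parasites then pass through electroporation with their hosts. Some macrophages will die or fail to reattach, taking their parasites out of the count or releasing them. Could this damage produce the drop? The control receives the same pulse, solution and RNA dose, so these losses are shared. The readout is also per remaining macrophage, so random cell loss leaves it unchanged. Moving the mean from seven to four would require substantial additional damage specific to the inhibitor sequence, such as selective loss of heavily infected cells, in all three preparations. Nothing given suggests that, and it would probably show as sparse or unhealthy cells on the slides.

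Over the next 28 hours, the retained parasites survive, divide or are digested. Staining then records those still recognizable inside cells. Digested parasites disappear from the count, while a few recently killed or surface-bound ones may be included. These errors should be small and similar on coded slides from both arms, well short of three parasites per cell. The final number therefore reflects the balance of survival and replication.

The result supports the conclusion that the miR-210-5p inhibitor lowers intracellular burden by about 43% at 48 hours relative to its matched control. This suggests that the host microRNA favors L. major persistence or growth in these macrophages and makes it a sound candidate for further study. Its targets, and whether inhibition increases killing or slows division, are questions for that follow-up.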